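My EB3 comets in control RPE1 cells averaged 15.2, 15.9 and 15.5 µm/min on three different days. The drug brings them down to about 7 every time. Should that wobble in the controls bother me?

No, that is very good reproducibility. Your controls all sit within about 2.5% of their mean of 15.5 µm/min, a reasonable speed for RPE1 cells, and small differences in stage temperature or the cells sampled could easily explain the spread. The drug cuts the speed by about 55%, a drop roughly twelve times the entire control range.

For the figure, show each day's control and treated means as a pair, and use the three days as your n rather than individual comets.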